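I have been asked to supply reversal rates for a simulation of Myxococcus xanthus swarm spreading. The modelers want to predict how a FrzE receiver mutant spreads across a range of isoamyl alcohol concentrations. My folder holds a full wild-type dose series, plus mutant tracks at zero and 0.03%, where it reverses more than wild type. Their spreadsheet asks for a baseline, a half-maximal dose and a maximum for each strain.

Reversal frequency can collapse when a pathway without its brake is strongly stimulated. That means I cannot extend the mutant's curve up to a plateau. I would be simulating cells that shuttle constantly at doses where the real ones hardly reverse, and the spreading predictions would inherit that error.

I need wild type, mutant and a kinase null measured together from zero through the plateau, around 0.15%, with close spacing near half that dose. The crossover may shift with our conditions, so I will locate it myself. I will image every 15 seconds for at least 10 minutes per cell and divide reversals with a FrzS pole switch by tracked time. The modelers will get a table of rates by dose to replace their three parameters.

Before they encode any collapse as low kinase activity, I will delete the amplifier FrzZ from the mutant. Returning reversals would indicate excess signal. I will also substitute hyperactive FrzCD for alcohol to exclude toxicity. Over-signaling remains an inference, so I will label it that way.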